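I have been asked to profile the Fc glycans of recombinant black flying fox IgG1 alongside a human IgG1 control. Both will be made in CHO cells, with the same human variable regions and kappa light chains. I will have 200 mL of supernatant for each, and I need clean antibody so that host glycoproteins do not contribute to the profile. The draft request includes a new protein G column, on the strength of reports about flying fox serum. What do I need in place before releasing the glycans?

The resin comes first, and I don't need that new purchase. Serum IgG from this bat family can prefer protein G, but the recombinant IgG1 in my format purifies on protein A too, with similar gel and size-exclusion profiles. Going by serum would rule out a resin that works.

Why does it bind both? My best guess is that its Fc keeps most of the residues that contact the two proteins in human IgG1.

I will load clarified supernatant onto protein A, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralising promptly. Acetate buffers weakly there, so I must measure that pH. Clean product won't tell me how much I have recovered, which means saving the flow-through too.

Before releasing any glycans, I want reducing-gel bands near 50 and 25 kDa and a size-exclusion peak matching the human control. Both antibodies will go over protein A, on separate columns to avoid carryover.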